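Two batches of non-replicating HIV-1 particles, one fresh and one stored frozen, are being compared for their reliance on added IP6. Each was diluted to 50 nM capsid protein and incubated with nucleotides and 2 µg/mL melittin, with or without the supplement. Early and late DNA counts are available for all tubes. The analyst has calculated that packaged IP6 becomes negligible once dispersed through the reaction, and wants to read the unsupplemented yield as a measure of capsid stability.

A late DNA copy appears only if nucleotides reach a core and that core stays functional long enough to finish synthesis. Melittin may affect these two events at different doses.

Let N be the particle count and a the fraction accessible to nucleotides. Let p be the completion probability for a stabilized core, and q the probability for an exposed core without IP6. Suppose a fraction m of accessible cores retains membrane that stabilizes them about as well as IP6 does. This illustrative model gives:

Late DNA with IP6 = Nap.

Late DNA without IP6 = Na[mp + (1 − m)q].

The first expression contains no m, so strong supplemented yield says nothing about remaining protection. Calculating the dilution of packaged IP6 also leaves m out. Dividing the expressions cancels input and access:

Ratio = p / [mp + (1 − m)q].

This rises from one toward p/q as protection is removed. The plateau is therefore the value to compare. At this input, doses below about 2.5 µg/mL can allow late synthesis without IP6, so the existing tubes may understate the dependence of either batch.

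1. Keep both batches at 50 nM capsid protein in identical buffer and nucleotide mix.
2. Prepare 1, 2.5, 5, 10 and 20 µg/mL melittin, treating 10 as the likely working dose. Pair zero and 40 µM IP6 throughout, and include tubes without melittin or without dNTPs.
3. After 16 hours at 37°C, measure early and late products. Confirm that persistent late signal requires dNTPs.
4. Plot the late DNA ratio against dose, marking values as lower bounds wherever the denominator reaches no-dNTP background.
5. Compare the batches at a dose where both ratios have flattened at a high level and both supplemented yields remain substantial.

Residual membrane has not been demonstrated directly, and evidence for the cutoff is sparse. It may move with peptide lot or contaminating lipid, which is why each batch needs its own curve.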